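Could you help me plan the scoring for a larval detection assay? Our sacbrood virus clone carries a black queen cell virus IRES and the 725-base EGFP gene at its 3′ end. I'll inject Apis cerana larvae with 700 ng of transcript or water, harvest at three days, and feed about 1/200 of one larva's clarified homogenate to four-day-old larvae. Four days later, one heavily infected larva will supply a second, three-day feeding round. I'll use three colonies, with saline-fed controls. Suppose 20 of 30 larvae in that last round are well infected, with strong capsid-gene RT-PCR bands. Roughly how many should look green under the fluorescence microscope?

Let's follow the material through, because a capsid band reports viral RNA, whereas green requires an intact reporter. The water and saline add no lasting signal. The injected transcript could be translated directly, but neither it nor its EGFP should survive two feeding rounds in useful amounts. Clarification removes debris while leaving virions with or without the insert. Homogenate on the cuticle or in the gut could give a PCR band, but we are assuming these 20 larvae are truly well infected.

Our main concern is that passage also selects. The virus doesn't need EGFP, and using a single donor means that a deletion dominating that larva could darken the whole next group. How likely is that? The cassette adds roughly a tenth to the genome, but it sits at the end and has its own IRES, so it needn't disturb polyprotein processing. We have only two oral passages, and 1/200 of a heavily infected larva should contain many virions. Deletions may arise, but mixed infections can still glow, so intact genomes would have to become a small minority. That is possible, although I wouldn't make it our central expectation.

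Then we have the optics. Larval food, gut contents and plastic can autofluoresce, while alcohol fixation or tissue decay can weaken EGFP. We can keep these effects small by imaging live, rinsed larvae on glass and setting the threshold against saline-fed larvae of the same age. Three days is ample for EGFP maturation.

So we should plan on most of the 20 looking green, roughly 17 to 20, or about 60% of all 30. We should score fluorescence separately from infection and run RT-PCR across the cassette in each donor. A predominantly shortened product would overturn that forecast and mean that dark larvae cannot be scored as uninfected.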